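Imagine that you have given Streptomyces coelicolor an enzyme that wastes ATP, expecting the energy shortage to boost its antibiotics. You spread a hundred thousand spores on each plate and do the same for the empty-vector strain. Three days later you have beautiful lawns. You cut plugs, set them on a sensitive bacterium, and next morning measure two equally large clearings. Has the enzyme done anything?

You cannot tell yet. Think about life on the control plate. All those germinating spores share one small dish of food, and they probably run short early. What does a hungry Streptomyces do? It makes antibiotics. You may have stressed one strain with your enzyme and the other with your spreader.

So go down to about a thousand spores per plate. Give each dish 20 mL of R2YE with no added phosphate, grow at 28 degrees, and take plugs from comparably covered patches at 72 hours. You want a control that grows dependably while producing very little. Measure dry biomass too, since more mycelium could mean more antibiotic.

Remember also that your ruler is a blunt instrument. Diameter tracks the logarithm of concentration, and LC-MS can reveal substantial differences behind two similar clearings.

Now, a thousand is only a starting point. The evidence is narrow, and different labs get different answers. Plate ten thousand and a hundred thousand alongside it, and see for yourself where the control wakes up.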